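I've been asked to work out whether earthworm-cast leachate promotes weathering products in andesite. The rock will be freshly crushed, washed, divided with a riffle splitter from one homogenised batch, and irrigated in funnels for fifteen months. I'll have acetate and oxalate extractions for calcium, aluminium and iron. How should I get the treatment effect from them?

Uneven starting composition is the usual worry, but splitting one homogenised batch takes care of it.

What bothers me is that anything I use as zero will have been heavily processed. If that alone raises the readout, I'll subtract away part of my effect. Psychologists have this trouble when a bland control video, watched alone in dim light, induces some of the detachment that they are trying to study.

My equivalent would be unreacted andesite. Its broken surfaces probably feed the extracts until irrigation wears them down, so I could miss real precipitation.

I know that crushed silicates, basalt above all, can give higher yields fresh than after 20 months of weathering, even with thorough rinsing. Subtraction can go negative and won't measure secondary phases. For andesite that's a suspicion, so I'll run replicated water-only funnels for the same fifteen months and see whether their yields fall. I'll report starting and final extractable pools side by side, and give the treatment effect relative to those equally leached funnels.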